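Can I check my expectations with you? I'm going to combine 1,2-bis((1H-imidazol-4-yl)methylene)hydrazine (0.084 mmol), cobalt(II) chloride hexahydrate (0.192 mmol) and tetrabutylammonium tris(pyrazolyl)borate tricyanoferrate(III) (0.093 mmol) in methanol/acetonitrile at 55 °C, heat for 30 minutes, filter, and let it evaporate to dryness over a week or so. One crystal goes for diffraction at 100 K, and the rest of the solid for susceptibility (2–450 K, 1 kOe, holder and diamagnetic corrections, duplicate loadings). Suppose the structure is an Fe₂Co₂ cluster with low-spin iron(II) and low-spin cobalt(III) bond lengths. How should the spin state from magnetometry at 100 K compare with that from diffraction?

Low-spin iron(II) and low-spin cobalt(III) are both diamagnetic, so the pure cluster should give χT near zero at 100 K. The question is whether your remaining solid is that cluster.

You have 0.192 mmol of cobalt but only 0.093 mmol of iron, so an Fe₂Co₂ product leaves at least 0.099 mmol of cobalt over. Unless filtration removes it, evaporation to dryness puts it in your sample, probably as high-spin cobalt(II) chlorido or ligand complexes, alongside tetrabutylammonium salts and any unreacted iron(III). That is at least two extra cobalts per cluster. At roughly 2–3 cm³ K mol⁻¹ each, they add roughly 4–6 per mole of cluster formed, approaching the 6–7 expected for the fully paramagnetic Fe(III)₂Co(II)₂ state. The apparent value will also depend on the molar mass you assume. Duplicate loadings and diamagnetic corrections won't expose this.

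So expect the two measurements to disagree: diffraction will indicate a diamagnetic cluster, while the bulk will probably be clearly paramagnetic at 100 K. Don't read that as incomplete electron transfer. Harvest crystals before dryness, wash or hand-pick them, and check them by powder diffraction and elemental analysis, including the Co:Fe ratio. That material, with its lattice solvent retained, should be nearly diamagnetic at 100 K.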